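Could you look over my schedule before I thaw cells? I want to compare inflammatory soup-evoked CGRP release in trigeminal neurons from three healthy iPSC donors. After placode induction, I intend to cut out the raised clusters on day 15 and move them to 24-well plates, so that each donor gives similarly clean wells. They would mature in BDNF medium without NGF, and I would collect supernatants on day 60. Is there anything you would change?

I would change day 15. Once the clusters are removed from the flat cells around them, the neurons largely lose CGRP, so you would be comparing donors on a phenotype that had mostly gone.

Instead, dissociate everything in each dish with Accutase and seed it on Matrigel at 200,000 cells/cm², a serviceable starting density. Feed with medium containing N2, B27 without vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. On day 60, run the ELISA on supernatants from 24 hours of soup or vehicle, and include a four-hour control with 80 mM KCl. Hold forskolin constant, since it also drives release. Count TUJ1-positive cells so that you can compare donors per neuron.

This works in several healthy lines, though it is established with just one induction and one medium. Use your first batch to confirm CGRP staining and a soup response. Then accept the mixed wells and carry all three donors through to harvest that way.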